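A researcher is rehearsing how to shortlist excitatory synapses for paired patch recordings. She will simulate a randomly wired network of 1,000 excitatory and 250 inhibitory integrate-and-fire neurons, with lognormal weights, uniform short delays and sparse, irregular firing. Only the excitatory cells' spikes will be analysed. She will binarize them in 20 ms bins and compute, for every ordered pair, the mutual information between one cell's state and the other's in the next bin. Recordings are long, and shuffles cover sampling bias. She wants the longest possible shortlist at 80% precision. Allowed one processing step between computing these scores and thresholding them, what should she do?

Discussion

The length of a shortlist at 80% precision depends on which unconnected pairs score highly, so the single step should remove the most troublesome of them. Sampling bias is already covered, leaving real dependencies that are not excitatory synapses.

One source is the excitatory chain, in which one cell drives another through an intermediate within the time window. That suggests pruning the weakest edge of each triangle. However, transmission across two excitatory synapses multiplies two usually small probabilities, and random wiring gives no excess of triangles. Shared input is a second source, but without clusters it should be diffuse, and with short delays much of its effect falls within the same bin. A third is variation in firing rate, which gives some cells higher scores with all their partners. Normalizing against each cell's background could help, although it would leave any strong, pair-specific false signal standing.

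The inhibitory cells can supply just such a signal. They stabilize the network, but they also relay spikes, whether or not anyone analyses them. With lognormal weights, some excitatory cells will recruit an interneuron reliably, and it will suppress its targets into the next 20 ms bin. Mutual information measures predictability regardless of sign, so a target that falls silent earns a positive score just as an excited one does. Sparse firing limits how large that score can be, but long recordings will resolve it, letting it compete with the many modest true synapses. Shuffling preserves its significance, and triangle pruning cannot see the intermediate. These pairs are nevertheless easy to recognize, and discarding them should cost few detectable excitatory connections.

She should therefore multiply each score by the sign of the pair's lagged correlation, positive when the target fires more often than usual after a source spike, and threshold the signed values at 80% precision against the known wiring. This is very likely to lengthen the list, and more likely than not to beat background normalization.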